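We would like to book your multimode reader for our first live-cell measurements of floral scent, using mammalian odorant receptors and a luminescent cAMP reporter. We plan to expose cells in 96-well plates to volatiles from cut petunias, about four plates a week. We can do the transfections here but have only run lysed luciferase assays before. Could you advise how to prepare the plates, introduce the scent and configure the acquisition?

I'd start by exposing plates to flowers in a sealed chamber, reading immediately before and afterwards. Unlike in your lysed assays, the cells stay alive in substrate, respond within minutes and provide their own baseline. Book about an hour per plate, plus a half day for a pilot.

1. Seed about 20,000 HEK293T or Hana3A cells per well in white, poly-D-lysine-coated plates. The next day, transfect with Rho-tagged receptor, RTP1S to aid surface expression, and GloSensor 22F. Use triplicates and include no-receptor wells.
2. About 24 hours later, replace the medium with 50 µL HBSS containing 10 mM HEPES and 2% GloSensor reagent stock. Leave for two hours in the dark at room temperature. Keep the full 50 µL in every well throughout. A thinner layer tends to weaken the response despite shortening the scent's path, and uneven volumes can look like receptor differences.
3. Meanwhile, enclose three to five flowers, stems in water, in a glass container of one to two liters for 30 to 60 minutes. Prepare a matching container without flowers for a control plate.
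4. Select unfiltered luminescence, top reading, fixed gain and 0.5 to 1 second per well, with cycles of about two minutes. Keep plates and reader at the same temperature, because the signal is temperature sensitive.
5. Record three to five baseline cycles, expose the uncovered plate for five to ten minutes, then read for 20 to 30 minutes.
6. Finish with 10 µM forskolin to check the cells and reporter. Compare fold changes over baseline with both sets of controls.

For the pilot, try mOR-EG with 100 µM liquid eugenol, then eugenol vapor, then flowers, so you can see which step needs work. The best volume may differ with your chamber and short exposures, so compare 40, 50, 60 and 70 µL at the eugenol vapor step. Choose a fragrant cultivar such as Mitchell, as many bedding petunias have little scent. They emit mainly after dusk, so book evenings or shift their light cycle.

If responses are weak, use more flowers in a smaller chamber. Humidified airflow over the flowers is better for timed pulses, but takes more setting up. Please keep flowers and concentrated odorants outside the reader, where scent can linger.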